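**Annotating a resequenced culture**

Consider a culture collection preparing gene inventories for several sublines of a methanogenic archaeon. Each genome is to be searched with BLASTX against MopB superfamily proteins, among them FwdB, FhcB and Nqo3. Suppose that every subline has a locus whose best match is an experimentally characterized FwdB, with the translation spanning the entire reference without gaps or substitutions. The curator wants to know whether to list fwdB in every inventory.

Assignments of this kind are produced by translating DNA, scoring it against known proteins, and transferring the winner's name. Usually the two proteins differ at many positions, and the score does not reveal whether the metal ligand is among them.

In permissive searches of prokaryotic genomes, relatives lacking that ligand can receive an enzyme's name, even when their own families are represented. Apparent FhcB can be listed as FwdB, and apparent Nqo3/NuoG as cytoplasmic formate dehydrogenase. The evidence is modest and the frequency undetermined. A survey of varied sequences should therefore inspect each hit for its family's ligand, which in these two enzymes is cysteine or selenocysteine.

The curator's sequences, however, differ from a characterized FwdB at no position, and they cover it from end to end. They necessarily contain every residue that it contains, including the ligand. A separate inspection could add no information about that site. The ordinary transfer of the name is sound, and the curator should list fwdB for every subline.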